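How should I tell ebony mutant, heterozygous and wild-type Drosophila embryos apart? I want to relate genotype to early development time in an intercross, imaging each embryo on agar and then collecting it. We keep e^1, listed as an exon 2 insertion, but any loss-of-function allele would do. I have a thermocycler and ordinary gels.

Best answer: With nothing visible to score, you will depend wholly on a molecular difference, and so far you have only a listing for it. Mutants can look as advertised without carrying the advertised change, leaving primers nothing to distinguish.

For you, that could put every embryo in the wild-type group, three quarters of them wrongly. PCR across the annotated e^1 insertion can give a wild-type-sized band, for reasons still unresolved. Other labs' results are mixed, so try dark adults before trusting that site in your stock.

Since you are free to choose, take e^11. It lacks about 500 bp and makes no detectable Ebony protein. Find the deletion with overlapping amplicons, sequence it, and flank it so that wild type gives about 900 bp and the mutant 400 bp. Confirm both bands in single embryos known to be heterozygous, and check that your intercross approaches 1:2:1.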